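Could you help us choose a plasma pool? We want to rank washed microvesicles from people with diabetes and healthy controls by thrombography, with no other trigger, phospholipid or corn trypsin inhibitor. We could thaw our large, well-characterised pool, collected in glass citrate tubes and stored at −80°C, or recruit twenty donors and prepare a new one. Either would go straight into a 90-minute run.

What matters is that your samples give only a slight push to a system that both resists being started and can start by itself. Resistance makes weak responses slow and irreproducible, while removing it can expose any background activation.

In either pool, tissue factor pathway inhibitor (TFPI) provides the resistance, and in a new pool with little contact activation it would probably leave many control curves unfinished and their peaks too high. In the old pool, glass will also have encouraged contact activation, so you could end up ranking background along with vesicles.

Make the new pool, but don't use it straight. Even without phospholipid or corn trypsin inhibitor, it needs its TFPI neutralised. Draw into low-contact-activation tubes, such as Sarstedt Monovette 0.106 M, and discard the first. The evidence on tubes is limited, so test any other plastic before substituting it. Spin at 2,000 g for 15 minutes, pool, spin again and freeze. After thawing, incubate with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Begin at 100 µg/mL and titrate, looking for complete control curves over a blank that never rises.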